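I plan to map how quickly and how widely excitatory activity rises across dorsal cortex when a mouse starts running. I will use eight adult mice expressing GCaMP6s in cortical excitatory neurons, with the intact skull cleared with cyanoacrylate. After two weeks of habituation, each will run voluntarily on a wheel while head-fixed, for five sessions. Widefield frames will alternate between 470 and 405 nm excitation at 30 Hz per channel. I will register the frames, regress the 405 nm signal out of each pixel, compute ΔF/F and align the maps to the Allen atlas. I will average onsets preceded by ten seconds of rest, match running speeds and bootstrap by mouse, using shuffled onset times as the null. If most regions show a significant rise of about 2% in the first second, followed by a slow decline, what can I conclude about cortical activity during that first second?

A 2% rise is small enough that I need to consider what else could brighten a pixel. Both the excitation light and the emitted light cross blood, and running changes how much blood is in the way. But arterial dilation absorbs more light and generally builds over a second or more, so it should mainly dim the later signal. Could there also be less blood in the light path at onset? Through an intact skull I am looking across vessels in bone and dura as well as cortex, and any that constrict or empty as the mouse starts moving would brighten the image. That could give a fast rise followed by a slow decline with no change in calcium. I cannot assume that regression removes it, because 405 and 470 nm light are absorbed differently and sample different depths. Shuffled onsets will not help, since the vascular change would be locked to running too.

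This result alone would show that corrected fluorescence rises widely, leaving the neural share, speed and extent undetermined. I will add mice expressing calcium-insensitive GFP in excitatory neurons, with the same cleared skull and identical processing, and compare them at matched running speeds. Whatever survives correction in those mice estimates the artifact. I will claim increased activity in the first second only in regions where the GCaMP6s response clearly exceeds it.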